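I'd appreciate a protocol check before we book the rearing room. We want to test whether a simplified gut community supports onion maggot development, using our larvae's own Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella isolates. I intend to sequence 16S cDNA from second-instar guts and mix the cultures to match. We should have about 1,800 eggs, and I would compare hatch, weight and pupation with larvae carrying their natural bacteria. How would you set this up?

Run as written, your experiment would suggest that these five strains cannot support development, when they can. Your cDNA profile measures RNA, and in onion maggots RNA-based proportions reduce survival to about a quarter of that with the natural community. That is worse than having no bacteria. Roughly DNA-based proportions give normal survival, so the first step below matters most.

1. Set the ratios from gut DNA. Although it includes dead cells, it gives the recipe that works in this host. RNA more than doubles Providencia's share and lowers most other common genera. For your isolates, a working ratio of Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella is 60:15:20:1:4.

2. Grow the five gut isolates separately and bring each to 10^7 CFU/mL in PBS. With equal densities, you can measure out the ratio by volume.

3. For 10 mL of inoculum, combine 6.0, 1.5, 2.0, 0.1 and 0.4 mL in the order above. Apply 1 mL for every 100 sterilized eggs.

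4. Add a germ-free treatment that receives sterile PBS. Your eggs would then cover six dishes of 100 each for the mixture, the natural community and germ-free rearing. Without that third group, you could not tell whether poor survival meant that the mixture hurt the larvae or simply failed to help.

5. Count survivors to pupation and weigh larvae at one fixed age, treating each dish as a replicate. DNA and RNA comparisons give mixed results across labs, and these measurements check the recipe in your colony. Don't use hatch as evidence, as it looks normal even with a damaging inoculum.

6. Compare the three groups. If the mixture's survival is below the germ-free level, treat it as harmful and rework the proportions. If it only trails the natural group, adjust ratios or strains to recover the missing benefit. If it matches natural survival and weight, conclude that your simplified community supports development and adopt it.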